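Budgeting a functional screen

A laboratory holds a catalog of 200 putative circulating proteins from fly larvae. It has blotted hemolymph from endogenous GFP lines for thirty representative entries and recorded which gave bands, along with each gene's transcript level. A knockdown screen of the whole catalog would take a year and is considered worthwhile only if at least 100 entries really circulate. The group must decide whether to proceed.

Multiplying the confirmed fraction by 200 estimates only how many entries would give bands. Tag effects, cleavage and background may conceal half or more of circulating proteins, enough to reverse this decision. Because that proportion is poorly established, it must be measured.

Blot at least five known circulating proteins, preferably many more, matched to the candidates in tagging, abundance, size and processing. Handle and score all lines identically against untagged and intracellular GFP controls. If k of the n known proteins appear, sensitivity is s = k/n, with every blank retained in n. Troubleshoot if k is zero.

With d candidates detected, the catalog contains roughly 200 × d/(30 × s) circulating proteins, capped at 200. For illustration, d = 9 implies 60 without correction, but 120 if s is 0.5. Transcript levels cannot replace the panel, since highly expressed genes may also be missed.

Recalculate at both Wilson confidence limits for s, remembering that d also has sampling error. If the range straddles 100, test more lines before deciding. The estimate validates no individual undetected entry.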